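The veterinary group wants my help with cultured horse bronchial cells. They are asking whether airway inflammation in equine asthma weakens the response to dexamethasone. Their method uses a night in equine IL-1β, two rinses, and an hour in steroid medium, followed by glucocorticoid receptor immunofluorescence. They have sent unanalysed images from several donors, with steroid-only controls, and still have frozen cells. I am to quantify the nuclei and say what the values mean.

Each nuclear intensity records how much receptor gathered during the final hour, under whatever signals were active then. After two rinses, the added IL-1β was gone. These images therefore ask whether inhibition persists after removal, whereas an inflamed airway would still contain cytokine when the drug arrived.

In lung epithelial culture, IL-1β can cut nuclear receptor by roughly 30% when it both precedes and accompanies the steroid. With either exposure alone, I would expect little change. My tentative forecast for these images is thus close to control, and such a result would not show that horse cells escape inhibition.

I will ask them to thaw cells and split each donor four ways, giving IL-1β overnight only, with the steroid only, at both times, or never. All wells get the same rinses. I will report 100 × nuclear intensity / that donor's steroid-only intensity, and read the washout value against the continuous one.

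I am extrapolating from a single cell line, and horse cells may recover more slowly. That comparison will let me check.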